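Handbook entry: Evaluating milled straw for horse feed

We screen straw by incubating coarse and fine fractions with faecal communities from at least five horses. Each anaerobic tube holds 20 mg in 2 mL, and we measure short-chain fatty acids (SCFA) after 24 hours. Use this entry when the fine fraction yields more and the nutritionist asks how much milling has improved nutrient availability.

The usual approach credits the whole gain to nutrient availability, which overlooks what particles do without being eaten. Inert beads can raise SCFA modestly, with fine beads raising it most, even after a day in 5% glucose.

1. Match washed glass beads to each straw size, at several masses from 0 to 500 mg, because both diameter and load matter.
2. Give bead tubes and bead-free controls the same sugar, because starved cultures conceal the response. Try 5% glucose and a level giving straw-like yields.
3. Use the same horses and incubation conditions, then fit SCFA ~ bead size + bead mass + (1 | horse). Variation between animals could otherwise bury a small effect.
4. Compare fine-minus-coarse differences at similar surface area, since a heavy bead load cannot represent 20 mg of straw. Any subtraction remains approximate.
5. Measure pH in sterile and inoculated tubes and try another bead material, because alkali from glass could mimic the effect.

Reports from other laboratories are mixed, and the matching and leaching checks are untested precautions. Confirm the effect in horse cultures before revising your estimate.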